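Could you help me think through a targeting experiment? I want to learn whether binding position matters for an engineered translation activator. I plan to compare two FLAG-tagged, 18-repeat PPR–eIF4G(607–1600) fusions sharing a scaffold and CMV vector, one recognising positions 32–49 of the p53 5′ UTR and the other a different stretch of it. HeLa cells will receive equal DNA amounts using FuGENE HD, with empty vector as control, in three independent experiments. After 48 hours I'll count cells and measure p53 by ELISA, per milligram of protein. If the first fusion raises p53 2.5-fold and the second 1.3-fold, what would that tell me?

My first thought is protein dose, since equal DNA needn't give equal amounts of fusion. The increases over control are 150% and 30%, so with a roughly proportional response, the first fusion would have to be about five times as abundant. These proteins share their length, scaffold, effector and promoter, differing mainly at base-recognition residues. I'd expect a much smaller gap, and an anti-FLAG blot of the same lysates would show it.

Next I consider where this kind of comparison comes from. Classical tethering assays use reporter RNAs in which one hairpin can be moved while the binding protein stays the same. They rely on roughly constant affinity and accessibility. An endogenous UTR doesn't guarantee either, because moving the site changes the sequence, its folding and the PPR that reads it. The p53 5′ UTR is structured, so a severalfold difference in occupancy is plausible. That would still make target choice important, but it limits what I could say about distance from the cap or start codon.

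Reporter assays also assume that protein level follows synthesis, whereas p53 is controlled largely by degradation, driven in HeLa by HPV E6. Rapid turnover alone is harmless, since the steady-state level still scales with synthesis. Stress could stabilise p53, and empty vector doesn't control for overexpressing an eIF4G fragment. However, both fusions impose that burden, so it is unlikely to explain their difference, although it could account for some of the 1.3-fold rise.

I would read the result as evidence that the choice of target site matters, with positions 32–49 giving substantially better activation and the second site giving little. With comparable FLAG signals, I'd take the first fusion forward. To attribute its advantage specifically to position, I'd move that same 18-nucleotide target along a reporter UTR and test it with that one fusion.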